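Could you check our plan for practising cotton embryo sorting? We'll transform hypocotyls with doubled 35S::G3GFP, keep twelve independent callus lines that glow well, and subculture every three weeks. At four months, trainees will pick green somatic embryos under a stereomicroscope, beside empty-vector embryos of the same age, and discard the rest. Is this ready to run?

Autofluorescence is the usual worry, but your empty-vector embryos will show how much to ignore. I'm more concerned that you approve the marker in one kind of tissue and rely on it in another. A label can lose brightness as cells differentiate, so passing an early test doesn't guarantee that it will be visible later. Here callus is the test and embryos are the job, and any fading would have your trainees throwing away transformants.

In cotton, G3GFP does turn pale in somatic embryos, while sfGFP and Clover, similarly bright in callus, stay strong with the same vector and promoter. Nobody knows why, and the evidence comes from one cultivar, but doubled 35S can clearly drive a strong signal at four months.

Switch to sfGFP or Clover, and confirm its brightness in embryos from several lines before the sorting begins. If you must keep G3GFP, regenerate sfGFP lines alongside it. Suspect the variant first when embryos look pale, and test them by PCR and western blot before discarding a line.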